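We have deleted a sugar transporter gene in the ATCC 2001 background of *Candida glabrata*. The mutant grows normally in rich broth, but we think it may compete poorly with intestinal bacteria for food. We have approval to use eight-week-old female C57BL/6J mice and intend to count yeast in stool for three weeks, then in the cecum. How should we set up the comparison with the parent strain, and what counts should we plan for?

Each colony comes from yeast that either passed through the gut or established itself among the bacteria there. Early counts can reflect passage, so evidence of persistence requires a later plateau. Antibiotics raise counts but disturb the very competitors this mutant must face. It follows that the mice should start on chow and plain water, without immunosuppression.

Under those conditions, one gavage of 10⁸ cells can leave about 10³ CFU/g in the cecum on day 21. Only part of a sample reaches the agar, so:

Expected colonies = CFU/g × sample grams × plated volume ÷ (homogenate volume × dilution factor).

Homogenizing 50 mg in 1 mL and plating 0.1 mL undiluted therefore gives five colonies, with a detection limit of 200 CFU/g. Use less buffer or more plates, and report the fraction of mice positive alongside log CFU/g.

Carriage itself cannot be assumed. It is documented at one facility, while mice elsewhere can clear similar doses in 2–6 days, for unknown reasons. Pilot the parent across several cages first. Add the mutant if most mice plateau and remain positive on day 21 while separately housed saline controls stay negative.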